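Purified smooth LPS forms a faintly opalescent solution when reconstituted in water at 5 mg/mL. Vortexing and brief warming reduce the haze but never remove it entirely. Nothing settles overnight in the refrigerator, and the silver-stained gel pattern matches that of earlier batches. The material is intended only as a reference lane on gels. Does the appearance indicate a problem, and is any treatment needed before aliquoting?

No, faint opalescence is normal at 5 mg/mL, and no treatment is needed. LPS forms aggregates in water that scatter light, and these disperse on heating in SDS sample buffer.

Vortex the stock, aliquot it into low-binding tubes and store it at -20 °C. Skip filtering, which can lose material, and mix each aliquot well after thawing to keep your loading consistent.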